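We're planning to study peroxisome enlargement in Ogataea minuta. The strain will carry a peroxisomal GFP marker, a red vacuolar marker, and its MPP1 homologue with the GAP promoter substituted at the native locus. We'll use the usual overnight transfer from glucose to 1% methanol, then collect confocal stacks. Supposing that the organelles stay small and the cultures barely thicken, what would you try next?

I'd start with the promoter substitution, because it puts a switch for a whole metabolic programme under housekeeping control. Cells often amplify a response by making more of the switch itself. Remove that amplification, and even a reputedly powerful promoter may provide too little once the conditions change.

Your switch is Mpp1, whose expected targets include alcohol oxidase and dihydroxyacetone synthase, the enzymes that fill methanol-grown peroxisomes. A shortage could give you small organelles and poor growth, which you might misread as a defect in organelle assembly.

A single GAP-driven activator copy is insufficient in two related yeasts: Komagataella phaffii grows slowly on methanol, and Candida boidinii doesn't grow. That is grounds for suspicion in your species, though the size of any defect needs measuring.

Compare one, two and three verified copies with a native-promoter strain carrying the same markers. Measure activator and target transcripts before transfer and every hour for four hours, since a constitutive strain can lead at first and then lag. Follow growth for several days and test supernatants with Nash reagent. Persistent formaldehyde would suggest unbalanced production and consumption, while none in a stalled culture would suggest little oxidation. Choose the fewest copies that match control growth and clearance. If you intend to compare methanol concentrations, image the native-promoter strain, because rescued growth doesn't guarantee a rescued response.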